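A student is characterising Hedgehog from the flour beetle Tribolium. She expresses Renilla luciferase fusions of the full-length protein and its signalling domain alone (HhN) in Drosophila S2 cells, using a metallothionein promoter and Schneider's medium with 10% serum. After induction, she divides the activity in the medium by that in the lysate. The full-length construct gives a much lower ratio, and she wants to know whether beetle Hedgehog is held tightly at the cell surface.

**1. How can such a low ratio arise?**

Hedgehog matures by cleaving itself in a reaction that consumes cholesterol. Insect cells cannot make sterols, and serum may supply too little for an overexpressed protein. Uncleaved precursor then stays largely in the endoplasmic reticulum and adds to the lysate signal. HhN needs no cleavage and escapes this limit. What looks like tight anchoring may therefore be protein that never received its anchor.

**2. How should she repeat the experiment?**

She should supply cholesterol before and during expression. Once transfection is complete, she adds a water-dispersible concentrate to complete medium at 1×, or 4 µL of 250× stock per mL. After five days, she induces for 36 hours in fresh medium containing cholesterol and 100 µM copper sulfate. Both constructs receive it at every medium change.

To set the dose, she tests 0, 0.5×, 1× and 2×, plus carrier alone if available, and monitors health with cytoplasmic firefly luciferase. She blots lysates for the signalling domain, calculates f = processed/(processed + precursor), and takes the lowest dose at which f plateaus in healthy cells. The benefit is known from fly Hedgehog fusions, so this pilot also checks whether it holds for the beetle protein.

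**3. What can she conclude from the new readings?**

Let R be medium activity divided by lysate activity. If cholesterol was limiting, f and R will rise for the full-length protein while R for HhN will not. She should report R, f and dose together. Provided both forms are equally luminescent and only processed protein leaves, R/f approximates release relative to mature cellular protein. Even that does not measure anchor strength, because HhN traffics differently and itself accumulates in the endoplasmic reticulum and Golgi.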